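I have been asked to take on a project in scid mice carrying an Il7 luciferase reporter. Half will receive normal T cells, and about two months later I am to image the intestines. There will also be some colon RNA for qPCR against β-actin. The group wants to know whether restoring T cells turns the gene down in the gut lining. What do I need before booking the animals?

What catches my eye is that T cells may change how much lining there is. In Rag1-deficient C57BL/6 mice, transfer thins the colon wall and dims the reporter, yet Il7/β-actin goes up a little. The dimming probably reflects lost IL-7-producing epithelium, though that link is unproven. Labs differ in what they find, and scid is another model, so I need to look for this in our animals.

My camera gives a total and my qPCR gives a ratio. Neither tells me what one cell is doing.

So I need both from each mouse on one day, with untreated littermates alongside. I'll image the excised colon, then cut matching pieces for sections and RNA. I'll add two validated references, and abandon β-actin if only its ratio climbs. Sections will give me wall thickness in six to eight areas and Ki67 fractions in five to six crypts, though no producer count.

I'll present light, mRNA and epithelial size separately, and measure sorted producers before telling anyone the gene was turned down per cell.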